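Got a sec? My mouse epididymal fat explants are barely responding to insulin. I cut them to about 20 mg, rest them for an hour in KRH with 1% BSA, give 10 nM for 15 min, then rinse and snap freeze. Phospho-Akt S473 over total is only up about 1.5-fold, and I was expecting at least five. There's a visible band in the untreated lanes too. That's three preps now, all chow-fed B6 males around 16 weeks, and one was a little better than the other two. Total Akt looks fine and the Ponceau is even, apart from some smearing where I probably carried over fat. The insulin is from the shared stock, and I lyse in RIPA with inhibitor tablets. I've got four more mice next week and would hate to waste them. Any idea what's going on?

My best bet is weak insulin, with a raised basal signal shrinking the ratio further. A dose of 10 nM for 15 minutes should work, and some signal in untreated fat is normal. I'd tackle these in order:

- The shared stock may have deteriorated. Get a fresh vial, freeze single-use aliquots (dissolve powder in 10 mM HCl), and dilute on the day in buffer containing BSA to limit adsorption.
- Feeding, handling or insulin-like activity in the BSA can raise basal Akt phosphorylation. Fast the mice for four to six hours, use fatty acid-free, low-insulin BSA, and rest the tissue for two hours at 37°C with 5 mM glucose and one buffer change.
- Insulin reaches the middle of 20 mg pieces slowly. Cut them to 5 to 10 mg and shake gently.
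- Phosphate may be lost during processing. Check that your tablets include phosphatase inhibitors, since many cover only proteases. Rinse for just seconds in ice-cold buffer, then blot and freeze.

Before using any mice, give serum-starved 3T3-L1 adipocytes or another responsive line 10 nM old or fresh insulin, with untreated and BSA-only controls. If only the fresh insulin works, you have your answer. If BSA alone raises the signal, change it. If neither insulin works, check the lysis buffer and antibody.

Then start with one mouse, comparing 0, 10 and 100 nM fresh insulin in duplicate, plus an unstimulated sample given 100 nM wortmannin for 30 minutes. A large drop with wortmannin alongside strong insulin bands points to high basal signaling. A good response only at 100 nM suggests poor penetration or reduced sensitivity.

If that still fails, inject the next fasted mouse with 1 U/kg insulin intraperitoneally, protocol permitting, and collect fat at 10 to 15 minutes as a positive control.

For the smearing, spin lysates cold twice, each time moving the liquid beneath the fat cake to a fresh tube.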